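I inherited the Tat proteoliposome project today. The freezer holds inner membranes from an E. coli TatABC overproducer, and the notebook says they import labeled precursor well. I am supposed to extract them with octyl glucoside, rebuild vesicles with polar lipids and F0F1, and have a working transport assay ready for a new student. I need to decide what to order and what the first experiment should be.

It is tempting to assume that an extract of working membranes contains everything I need. But the glycolipid MPIase carries over poorly, probably because of its hydrophilic glycan, so I would get nearly inactive vesicles. Purified E. coli MPIase is the first thing to source, followed by dioleoylglycerol. I can keep the octyl glucoside.

After removing detergent with Bio-Beads, I will mix my vesicles 4:1 by phospholipid with liposomes carrying both additives. I want 5% of each finally, so the donors need 5% ÷ 0.2 = 25%. I will freeze, thaw and sonicate three times, then extrude at 0.4 µm.

I will run ATP-driven import for 45 minutes at 37°C, digest with proteinase K, and divide surviving substrate by input, allowing for loading. I must count the precursor band, as leader peptidase may be too dilute to cleave it.

Since this all comes from one laboratory, my first experiment will compare donors with and without MPIase. I also want no-Tat, no-F0F1, protonophore, twin-lysine and detergent controls.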